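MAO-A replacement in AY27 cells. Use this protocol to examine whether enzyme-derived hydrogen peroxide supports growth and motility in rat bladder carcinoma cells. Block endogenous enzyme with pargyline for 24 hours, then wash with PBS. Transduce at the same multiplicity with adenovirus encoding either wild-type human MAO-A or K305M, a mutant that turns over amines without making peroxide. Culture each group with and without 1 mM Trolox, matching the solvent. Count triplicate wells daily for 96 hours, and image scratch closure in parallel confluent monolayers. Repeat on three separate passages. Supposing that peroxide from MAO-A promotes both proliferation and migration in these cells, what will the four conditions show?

Your counts report net cell accumulation, and scratch closure reports movement plus division, so neither senses peroxide directly. If peroxide were irrelevant, wild type and K305M should behave alike, with similar responses to Trolox.

Unequal enzyme amounts could separate the groups, but the same vector and multiplicity make a large delivery difference unlikely. A less stable mutant would still supply no peroxide, and an advantage from amine turnover alone would not readily explain selective reversal by Trolox. A blot would check expression.

Endogenous MAO will gradually return after pargyline washout, but in both groups, and adenoviral expression should outweigh it. Faster division could also help close the scratch, so use the first 12 to 24 hours to judge motility.

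You should see the highest counts and fastest closure with wild type without Trolox. K305M should grow and close more slowly. Trolox should bring wild type down towards the mutant, perhaps incompletely because it intercepts downstream radicals better than it removes peroxide itself. K305M with Trolox should change little, or fall slightly as background oxidants are suppressed. The larger Trolox effect in wild type is the result that supports your hypothesis.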